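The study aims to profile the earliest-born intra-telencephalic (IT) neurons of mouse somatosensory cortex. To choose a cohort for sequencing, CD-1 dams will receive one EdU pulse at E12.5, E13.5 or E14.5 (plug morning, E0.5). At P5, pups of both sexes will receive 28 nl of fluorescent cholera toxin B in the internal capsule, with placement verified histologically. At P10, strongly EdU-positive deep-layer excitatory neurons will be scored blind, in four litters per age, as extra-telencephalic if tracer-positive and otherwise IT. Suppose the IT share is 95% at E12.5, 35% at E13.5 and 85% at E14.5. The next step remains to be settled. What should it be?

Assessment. Taken at face value, the figures nominate E12.5 as an early and almost pure IT cohort. Their shape is odd, however. Deep-layer neurogenesis runs broadly from subplate and layer 6 corticothalamic cells, through layer 5 extra-telencephalic cells, towards increasingly IT output. The rise between E13.5 and E14.5 fits that sequence, whereas 95% IT at E12.5 places the purest IT population where corticothalamic and subplate neurons should be plentiful.

Birthdating error is an unlikely explanation. Scoring only strongly labelled nuclei largely excludes cells that kept dividing, and a few hours of uncertainty in mating time could not produce a sixty-point difference. Blind scoring across four litters likewise makes chance or observer bias improbable. General tracer failure is also hard to sustain, since placement is verified and the same injection labels 65% of the E13.5 cohort.

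What survives is selective failure to label. IT identity is assigned by absence of tracer, so every descending neuron that misses the deposit is counted as IT. A volume of 28 nl covers only part of the internal capsule, where corticothalamic fibres separate from those heading for the peduncle. At P5, the thin, still maturing layer 6 axons may also take up toxin less readily than layer 5 axons. A correctly placed injection could therefore label the E13.5 cohort well and miss most of the E12.5 cohort. Success in one projection class does not establish sensitivity in the other, and sequencing on this basis risks profiling corticothalamic and subplate cells under the wrong name.

The next step is to establish the identity of the tracer-negative E12.5 neurons before choosing a cohort. In a small E12.5-pulsed group, tracer should be placed in somatosensory thalamus, with sections co-stained for FOG2 and the subplate marker CTGF. Thalamic labelling or these markers in most strongly EdU-positive cells would overturn the 95% figure. That outcome is considered likely, though not certain, and sequencing should wait for the result.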